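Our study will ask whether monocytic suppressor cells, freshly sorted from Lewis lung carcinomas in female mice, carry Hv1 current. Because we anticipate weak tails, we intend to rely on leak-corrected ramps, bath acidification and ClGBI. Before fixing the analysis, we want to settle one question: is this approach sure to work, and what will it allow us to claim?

The approach works in this cell type and tumor, but it cannot guarantee a result from every cell, and it does not demonstrate proton selectivity. These cells carry roughly one third of the current density of granulocytic cells, often less than 100 pA altogether. That their tails are too small to use is less certain, so we will check it first.

1. We will record a few pilot cells with short and 500 ms prepulses, before and during ClGBI. Clear, inhibitor-sensitive tails whose reversal tracks bath pH will keep reversal in the analysis, even with a shift below 59 mV per unit.
2. Solutions will lack sodium and potassium and contain 75 mM NMDG with 180 mM MES or HEPES, at pH 6.2 internally and 7.4 externally.
3. Ramps will span −60 to +150 mV in two seconds and repeat at 10–15 second intervals. They suit drug application, although it is unproven that cells survive them better than steps.
4. Every sweep will receive its own linear fit between −60 and −30 mV, subtracted across the whole trace. Our outcome will be the corrected current near +145 mV, averaged over two or three sweeps.
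5. The bath will pass through pH 6.4, 6.2 and 5.7 and return to 7.4. We will require a decline that reverses.
6. Step families will provide thresholds, expected near −15 mV at pH 7.4 and near +25 mV at pH 6.4.
7. ClGBI at 200 µM will come last, because washout can exceed 30 sweeps in granulocytic cells. We expect about a quarter of the current to remain.

No cell will be excluded merely for lacking a measurable tail. We will assign the current to Hv1 when pH-dependent gating and inhibition agree, and list selectivity as unmeasured unless reversals prove reliable.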